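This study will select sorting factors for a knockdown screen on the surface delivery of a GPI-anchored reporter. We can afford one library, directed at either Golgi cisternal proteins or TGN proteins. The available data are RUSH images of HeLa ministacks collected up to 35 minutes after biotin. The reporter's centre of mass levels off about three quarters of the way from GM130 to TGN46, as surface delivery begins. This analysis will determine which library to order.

Ordering the cisternal library on these images could aim the whole screen at the wrong compartment. The measured position is Σfᵢxᵢ, where fᵢ is the fraction of cargo at position xᵢ. A quarter at GM130 (0) and three quarters at TGN46 (1) gives 0.75, even though most cargo is in the TGN. Ongoing arrival from the ER is the probable source of such mixtures, and neither more stacks nor line-scan peaks remove the bias. The order will therefore wait for these steps.

1. We will first extend the chase to at least 60 minutes. Cycloheximide will limit synthesis, but existing cargo must still drain, so the endpoint will require an emptied ER and measurable Golgi signal.

2. We will image galactosyltransferase with both existing markers and test whether the reporter reaches and then overtakes it. Individual profiles will be inspected for broadening, which suggests mixed pools.

3. We will perform immunogold EM at 35 minutes on more than 15 stacks oriented by GM130. The TGN will be identified as the tubulovesicular region past the final cisterna, because one marker can miss subdomains. We will report percentage gold per compartment and look for distinct cis and TGN peaks.

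4. We will follow a soluble companion reporter, carrying a furin site that yields a clear size shift, by immunoblotting lysate and medium over time. Largely intact cellular protein with solely cleaved secreted protein will support passage. Intact secreted protein could mean bypass, incomplete cleavage or lysis. Cleavage alone will not decide, since furin also occurs after the Golgi.

If imaging, EM and processing agree on passage, we will order the TGN library. Otherwise the route remains unresolved. Findings elsewhere are mixed, so the analyst must verify this behaviour for our reporter. Naming the exact budding site would additionally require correlative light and electron microscopy.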